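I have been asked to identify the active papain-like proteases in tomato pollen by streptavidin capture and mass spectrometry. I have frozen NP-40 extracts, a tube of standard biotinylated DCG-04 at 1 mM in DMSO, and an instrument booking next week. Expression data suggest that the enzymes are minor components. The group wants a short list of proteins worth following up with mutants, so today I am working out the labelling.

The usual first move would be to pipette the stock into the extract, adding more if the signal is weak. But this probe is an ethyl ester, and with scarce targets much of its labelling can be nonspecific. More probe may worsen that. Washing the beads will not remove covalently biotinylated bystanders, and a competitor only tells me which they are. I need no membrane permeability, so I should make the free acid first. Its carboxylate probably helps it sit in the active site, as in E-64.

1. Just before labelling, I will mix 3 µl of stock, 24 µl of water and 3 µl of 100 mM NaOH. That gives 100 µM probe in 10 mM NaOH and 10% DMSO. It gets one hour at room temperature and no longer, because base can damage the epoxide.
2. Meanwhile, I will buffer two 1 ml portions of extract with 50 mM sodium acetate, pH 5.5, and 2 mM DTT. One gets 10 µM E-64 for 30 minutes.
3. Each then receives 10 µl of hydrolysed probe, giving 1 µM, for one hour at room temperature. The buffer will absorb the 0.1 mM NaOH carried over.
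4. I will heat an aliquot of each in reducing SDS buffer for a blot. The rest I will denature, clear of free probe, capture on streptavidin and digest. Only proteins depleted by E-64 make my list.

The acid's advantage rests on qualitative gel evidence from another organism, and individual proteases may prefer either form. I will therefore start with a small streptavidin blot of acid and ester at equal loads, each with and without E-64. If competed bands are faint, a time course will show the best ratio of signal to background. If they vanish after hydrolysis, I will check the probe by mass spectrometry for the expected 28 Da loss.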